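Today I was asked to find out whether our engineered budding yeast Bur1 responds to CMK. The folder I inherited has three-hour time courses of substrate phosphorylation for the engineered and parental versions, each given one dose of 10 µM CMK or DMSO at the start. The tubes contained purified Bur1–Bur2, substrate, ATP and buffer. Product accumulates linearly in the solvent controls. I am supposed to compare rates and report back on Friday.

Can I trust one dose for three hours? In liquid yeast cultures, inhibition can fade within a cell cycle, probably as cells make new kinase and free drug dwindles. Reports are mixed, so with cells I would check using dilute spots on 10 µM CMK agar and blots at 15 through 90 minutes.

These tubes hold purified enzyme, though. Nothing can replace covalently inactivated kinase, so I need neither plates nor redosing. I will fit the rates as requested, divide each by its own DMSO rate, and compare engineered with parental Bur1.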